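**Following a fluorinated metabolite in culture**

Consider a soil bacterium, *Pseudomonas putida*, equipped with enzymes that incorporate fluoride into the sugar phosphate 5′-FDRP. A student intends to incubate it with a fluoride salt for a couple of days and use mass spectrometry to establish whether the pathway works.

Despite its charge, this product collects mainly in the medium. Cell extracts contain so little that, examined alone, they can make an active pathway seem inactive. Prolonged fluoride exposure injures the membranes even when growth appears ordinary, and some product likely escapes from injured cells.

Sample before fluoride addition and at intervals afterward. Centrifuge each sample, retain the liquid, and extract the pellet. Measure both by LC–MS with submicromolar standards, expressing the amounts per volume of culture. Judge the pathway chiefly by what accumulates in the supernatant.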